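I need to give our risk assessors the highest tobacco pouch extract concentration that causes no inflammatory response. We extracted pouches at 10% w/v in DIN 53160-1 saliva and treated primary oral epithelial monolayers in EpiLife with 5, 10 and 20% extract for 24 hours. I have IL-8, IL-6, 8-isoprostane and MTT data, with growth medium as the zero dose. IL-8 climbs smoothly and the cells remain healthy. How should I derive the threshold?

Do not fit a threshold yet, because saliva rose in step with tobacco. Across 5–20%, this salt-only recipe can itself produce a climbing IL-8 curve, reaching around 15 times baseline in fully viable cells. Your present data cannot separate the two contributions.

1. Reconsider the model and recipe together. Full-thickness oral tissue with complete saliva, containing mucin and enzymes, is more physiological and tends to give no consistent IL-8 background. It still needs blanks, because IL-6 can fall and undiluted complete saliva can nearly double 8-isoprostane. Complete saliva can also raise IL-8 in monolayers, so swapping recipes alone is insufficient.

2. Titrate tobacco-free saliva for every endpoint. Compare 1, 2.5, 5, 10 and 20% with medium in monolayers. On tissues, compare 20–100% apically with buffer, and include air-exposed inserts because wetting alters responses.

3. Read pilot supernatants neat, 1:5 and 1:25. Assign ELISA dilutions by condition, leaving room for at least 15-fold more IL-8 in monolayer blanks.

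4. Calculate vehicle effect = blank / medium or buffer control. Take the highest percentage inside a tolerance fixed in advance from control variability. If everything fails, change models or extract in medium.

5. Measure the constituents of any stronger or reformulated extract. Tripling pouch loading may deliver less than triple the nicotine, and complete saliva may recover about a third less nitrosamine.

6. Repeat the dose series, topping up with blank so that total saliva is identical throughout. Calculate product effect = extract / matched blank.

7. Confirm a clear response to a known inflammatory stimulus in that vehicle, and repeat with other donors. These magnitudes rest on little evidence, and the tissues' sensitivity to products is unestablished.

Derive the threshold from the new product-effect curve, and give the assessors the absolute concentrations and vehicle effects with it.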